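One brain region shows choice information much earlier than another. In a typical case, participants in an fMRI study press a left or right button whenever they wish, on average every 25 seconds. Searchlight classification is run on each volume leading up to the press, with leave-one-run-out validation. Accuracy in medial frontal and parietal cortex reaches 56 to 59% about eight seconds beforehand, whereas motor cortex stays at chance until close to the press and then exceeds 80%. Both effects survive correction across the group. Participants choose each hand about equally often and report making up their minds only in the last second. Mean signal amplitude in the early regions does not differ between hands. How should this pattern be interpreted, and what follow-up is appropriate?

The early regions may simply change more slowly, without deciding earlier. Aligning to the press discards occasions when the same pattern led to nothing, and slow signals stay separable further back, even under cross-validation and permutation. With 25 second waits, a weak real bias remains possible. Motor cortex reflects execution, and equal mean amplitudes are unsurprising because classifiers use spatial patterns.

1. Predict the next hand on held-out runs from past-only windows sampled regularly throughout waiting, without regrouping by time until the press.
2. Estimate each region's relaxation time (how long patterns persist). Simulate those dynamics, triggering presses from hand-associated states through an independent random gate at the observed rate. If aligned decoding reproduces the ramp, its onset is no evidence of an early decision.
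3. Check carryover by predicting each choice from the preceding few. Repeat decoding with previous and current hands jointly balanced, separating short and long intervals.
4. Check that temporal filtering or interpolation doesn't leak later activity backwards.
5. Test regional onset differences directly, since significance depends on sensitivity.

If forward prediction succeeds, add EMG and occasional intention probes, because retrospective reports are unreliable.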